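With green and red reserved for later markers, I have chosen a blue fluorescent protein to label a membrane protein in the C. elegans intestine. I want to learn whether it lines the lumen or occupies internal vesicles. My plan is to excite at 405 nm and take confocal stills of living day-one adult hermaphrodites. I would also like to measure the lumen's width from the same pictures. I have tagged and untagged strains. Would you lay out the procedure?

Compare live worms with worms briefly fixed in 95°C water before choosing a preparation for localization, and measure lumen width in live animals only.

Gut granules fluoresce strongly in blue and could be mistaken for your vesicles. In day-one adult C. elegans hermaphrodites, heat fixation removes most visible gut autofluorescence under 488 and 561 nm excitation. That result cannot be assumed for 405 nm or a blue tag. Even among green and red fusions, some stay bright and in place while others dim or lose their pattern. Heat also rounds the lumen from a ribbon into a tube, which would falsify your widths.

1. Divide one tagged plate and one untagged plate into live and fixed groups of about five worms each.
2. Fix in a 1.7 ml tube without levamisole, since this paralytic can distort nuclei during fixation. As a starting point, use about 1 ml of water preheated to 95°C, compare exposures from a few seconds to a minute, and cool promptly.
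3. Immobilize the live groups in 3 mM levamisole.
4. Mount every group on grooved 10% agar pads and seal the coverslips with beeswax.
5. Image them all on the same day at 405 nm with identical acquisition and display settings. Turn off automatic contrast, which would disguise a change in brightness.
6. Compare the untagged groups to see whether blue background falls.
7. Compare the tagged groups away from glowing granules. Examine structure as well as brightness, because a bright reporter can still be disorganized.

If background persists, the first thing to try is a different heating time, followed by the same comparison. If the reporter disperses or fades too far, image live and try separating the signals optically. If it dims but stands out better, use fixed worms for location and not amount. If background falls and the reporter stays bright on its usual structure, localize it in fixed worms and take your widths from the live group.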